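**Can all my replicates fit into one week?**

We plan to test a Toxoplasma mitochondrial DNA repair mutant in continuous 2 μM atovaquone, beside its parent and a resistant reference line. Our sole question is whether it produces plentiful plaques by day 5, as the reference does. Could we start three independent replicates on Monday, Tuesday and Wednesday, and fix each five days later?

**Best answer**

An impaired strain with one early reading makes me pause, because a slow response can pass for none. Cells treated with illudin S slow their DNA copying only over hours, probably because the drug needs activating, so immediate measurement misses most of the defect.

Likewise, repair mutants can survive atovaquone without making plaques in the first week. That misleads anyone measuring survival. You, however, are asking about rapid growth, and a slow survivor and a dead parasite both correctly give the answer "no".

Keep your schedule. Add drug after 4–5 hours of invasion, leave it on, fix each replicate on day 5, and report whether the mutant plaques like the reference.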